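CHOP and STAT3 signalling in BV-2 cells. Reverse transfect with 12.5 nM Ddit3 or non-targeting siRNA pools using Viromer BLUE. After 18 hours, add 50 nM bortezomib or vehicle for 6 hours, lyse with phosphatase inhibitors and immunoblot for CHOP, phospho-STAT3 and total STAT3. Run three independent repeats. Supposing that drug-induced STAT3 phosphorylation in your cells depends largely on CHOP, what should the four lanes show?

Let's draw four lanes: non-targeting with vehicle, non-targeting with bortezomib, Ddit3 with vehicle and Ddit3 with bortezomib. Now we ask what else our reagents do.

BV-2 cells sense foreign RNA, so the siRNA and its polymer carrier could trigger interferon and shift the proteasome's subunit composition. To matter, that shift would have to substantially change drug sensitivity within a day. Proteasomes turn over slowly, 12.5 nM is a modest dose, and bortezomib potently inhibits both β5 and β5i, so we can dismiss this.

Transfection and replating could also release cytokines that raise phospho-STAT3. They would have to nearly saturate the pathway to hide the drug response, which is unlikely after 18 hours of recovery, and our vehicle lanes show that baseline. The trace solvent is matched, and the phosphatase inhibitors only arrive at lysis.

So we expect little CHOP and basal phospho-STAT3 in lane one, with both clearly raised in lane two. Lane three should resemble lane one, since there is little CHOP to remove. Lane four should show much less CHOP than lane two and phospho-STAT3 reduced towards baseline, with some remaining because knockdown is incomplete. Total STAT3 should be similar throughout.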